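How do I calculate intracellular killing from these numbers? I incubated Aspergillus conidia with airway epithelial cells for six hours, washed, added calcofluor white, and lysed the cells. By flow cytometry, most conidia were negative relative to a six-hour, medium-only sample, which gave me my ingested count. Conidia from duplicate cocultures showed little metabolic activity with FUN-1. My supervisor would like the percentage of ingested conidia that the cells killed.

The natural first move is to divide inactive conidia by calcofluor-negative conidia, but neither count means what you need. Epithelial cells can suppress conidia that remain outside, and these can also bind little calcofluor. Your medium-only sample never experiences that suppression, so your "ingested" group may be mostly external. A correction based on that sample would carry the same error.

Establish the denominator first:

1. Add prelabeled conidia, keeping serum the same across wells.
2. Fix at six hours and stain membranes with 5 µg/mL fluorescent wheat germ agglutinin for 30 minutes.
3. Take confocal z-stacks spanning the cells. Accept only conidia fully enclosed in orthogonal views, since one plane can make surface conidia look internal.
4. Classify 100–200 cell-associated conidia per well, with three wells in each of three experiments. Percent uptake is 100 × internal / (internal + surface-bound).

The staining error has been characterized in few systems, so these counts will show its size in yours. Killing then needs a separate viability measurement attributable to the internal conidia. Low FUN-1 activity does not establish death.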